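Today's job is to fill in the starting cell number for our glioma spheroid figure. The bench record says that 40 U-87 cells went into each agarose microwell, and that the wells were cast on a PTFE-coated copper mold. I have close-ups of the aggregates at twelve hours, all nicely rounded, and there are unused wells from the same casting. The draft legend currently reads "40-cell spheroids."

I must first seed several spare wells and image them from rim to bottom at twelve hours, counting cells outside the aggregate. Removing even a coated mold can roughen non-adhesive agarose enough to trap perhaps a tenth to half of the cells, mostly for days. Close-ups would miss them. That range is too uncertain to correct with, so I will subtract my own count from the mean of about ten test dispenses. Until then, 40 is an upper bound, and the legend should read "40 cells seeded; incorporation not measured."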